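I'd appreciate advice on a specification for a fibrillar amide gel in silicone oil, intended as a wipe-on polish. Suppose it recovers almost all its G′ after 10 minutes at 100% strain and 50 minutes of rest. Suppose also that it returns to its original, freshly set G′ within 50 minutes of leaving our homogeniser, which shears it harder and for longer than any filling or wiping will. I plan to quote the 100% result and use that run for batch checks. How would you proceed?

Go ahead with the run you propose. Recovery at 100% strain misleads when a gel bounces back from modest flow but stays soft after the heavier shear it meets in use. Some fibrillar gels in silicone oil regain only about a tenth of their measured G′ after prolonged severe strain, which is the usual reason for adding a harsher test.

On your suppositions, the homogeniser has already settled that question. It exceeds anything the polish will face in both intensity and duration, and the gel returns to its freshly set modulus within the same rest period. Your rheometer figure is therefore a fair account of its healing.

For each batch, load fresh duplicates and measure G′ at a strain in the linear range. Apply 100% at 1 Hz for 10 minutes, then return to the small strain for 50 minutes. Calculate 100 × recovered G′ / initial G′, keeping the first value as the reference if you repeat the cycle.

Put that single recovery in the specification, along with its strain and timings.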